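A hasty reader, counting integrated HIV reporter copies in T cells after a week, might decide that a drug had failed to block integration. But if the drug also silences the virus, late counts mislead. Cells expressing viral genes are probably outgrown, so the untreated control loses copies while treated cultures keep theirs.

Similarly, a culture of the bacterium *Rhodopseudomonas palustris* can grow in kanamycin although most cells apparently lack the resistance plasmid, possibly because killing is slow. The mechanisms may differ, but in both cases growth fills the sample with cells other than those of interest.

**Worked case**

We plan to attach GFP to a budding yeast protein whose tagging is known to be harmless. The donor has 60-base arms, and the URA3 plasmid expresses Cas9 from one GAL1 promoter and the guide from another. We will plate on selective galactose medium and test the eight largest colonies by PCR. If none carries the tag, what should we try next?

The cells must grow before we inspect them, and some have a way to shed a costly load. Any that do so will outpace the rest, and sampling the best growers concentrates them.

Nuclease expression and break repair are the load here, as viral expression is in T cells. The uracil marker, like kanamycin, permits growth without guaranteeing the cargo. Recombination between the repeated promoters probably removes editing machinery while sparing that marker. Eight negatives could therefore make us discard a good guide.

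Unlike a mixed culture, a plate keeps its lineages apart, so we can still recover the slow ones. With two GAL1 promoters, large colonies tend to be poorly edited, even for a harmless edit. With one, size is no known predictor. Before redesigning anything, let sparse plates reach four to five days at 30°C and pick eight to twelve small, isolated colonies. Screen with primers outside the donor arms, and sequence the clean positives.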